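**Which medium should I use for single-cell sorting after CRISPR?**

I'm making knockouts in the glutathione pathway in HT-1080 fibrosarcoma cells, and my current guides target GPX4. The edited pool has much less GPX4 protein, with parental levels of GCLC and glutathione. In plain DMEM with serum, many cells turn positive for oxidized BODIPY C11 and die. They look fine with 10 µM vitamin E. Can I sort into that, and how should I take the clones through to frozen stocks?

The usual approach is to protect against ferroptosis, and its weakness is that it only helps if ferroptosis is what kills the cells. That becomes a problem after GCLC deletion. Pancreatic cancer cells unable to make glutathione die largely by apoptosis, and glutathione ethyl ester does not reliably replenish them. They are cloned in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, since glutathione by itself gives short-term growth but very few colonies.

Your target is GPX4, and your cells still make glutathione. They also accumulate lipid peroxides and respond to vitamin E, just as expected for ferroptosis. The GCLC recipe should not be transferred to them, so go ahead with your plan.

1. Keep the pool in 10 µM vitamin E until the sort, so that you do not lose the knockouts beforehand.
2. Fill the collection plates with complete medium at the same concentration, and deposit one cell per well. Sort some parental cells too, to see how well the line tolerates the procedure.
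3. Replace the medium every two to three days, always including vitamin E. Allow two to three weeks, and pick colonies of different sizes.
4. Expand the candidates under the same protection. Sequence the target site and blot for GPX4 to identify complete knockouts.
5. Wash a spare culture of each clone and divide it among no supplement, 10 µM vitamin E and 20 µM Q-VD-OPh, a caspase inhibitor. Track viability and BODIPY C11 oxidation over 96 hours, with RSL3-treated parental cells as a positive control. Expect withdrawal to cause oxidation and death that vitamin E prevents and Q-VD-OPh does not.
6. Freeze validated clones early, and thaw them directly into vitamin E medium.

Labs do not all get the same results with knockouts in this pathway, so run step 5 and confirm colony growth in your own line before relying on the stocks.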